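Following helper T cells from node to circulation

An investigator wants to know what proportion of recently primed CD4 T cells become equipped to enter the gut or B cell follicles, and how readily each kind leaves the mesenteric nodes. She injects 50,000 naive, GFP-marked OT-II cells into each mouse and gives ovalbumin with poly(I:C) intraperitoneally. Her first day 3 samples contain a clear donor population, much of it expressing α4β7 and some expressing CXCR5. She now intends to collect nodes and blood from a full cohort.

The number of cells injected is itself an experimental variable. Intuition suggests that numerous precursors compete for dendritic cells, divide less and display less α4β7. Under this regimen, the opposite outcome occurs: inputs of 50,000 or 200,000 yield a greater α4β7+ fraction in day 3 mesenteric nodes than an input of 5,000. Two days later, the fractions are alike. The investigator therefore risks overestimating early gut homing.

She should begin with parallel groups receiving 5,000, 50,000 and 200,000 cells, hold immunization constant, and examine each dose on days 3 and 5. The earlier harvest is essential, as day 5 alone would make every dose look acceptable. That early comparison belongs in the nodes, because a small transfer leaves too few donor cells in blood for phenotyping.

For each marker and day, she then calculates:

Dose effect = percentage positive at high dose − percentage positive at low dose.

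For α4β7, this should start positive and approach zero, with convergence judged from confidence intervals. Small transfers should not be assumed to favor follicular differentiation, since CXCR5+ and CXCR5+α4β7+ frequencies do not detectably vary with input.

To assess exit, she weighs the terminal blood and calculates for each subset, where counts permit:

Relative egress = donor cells per gram of blood / donor cells in the nodes.

This ratio is generally similar across doses, arguing against altered exit, although it also reflects survival and entry into tissues. Migrating CXCR5+PD-1+ cells require lymph sampling, as they can be undetectable in blood.

Finally, she adopts the lowest input that provides adequate events. Going from 50,000 to 200,000 adds little to day 5 recovery. If early blood measurements demand a large transfer, she retains a low-dose node control and describes the early phenotype as dose-dependent.

These expectations rest on one receptor and regimen. The mechanism is unknown, and later germinal center responses could still differ. Changing the receptor, antigen dose, adjuvant or route calls for a fresh titration.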